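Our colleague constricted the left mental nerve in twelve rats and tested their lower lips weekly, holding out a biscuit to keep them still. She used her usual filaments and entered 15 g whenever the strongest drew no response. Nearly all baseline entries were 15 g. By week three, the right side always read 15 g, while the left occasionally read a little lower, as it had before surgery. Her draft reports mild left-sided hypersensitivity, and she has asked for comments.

Readings pile up at 15 g because feeding rats have thresholds averaging about 16–32 g, so her baselines mostly record the kit's limit. Her asymmetry could also reflect a rising uninjured threshold, which can follow constriction and resemble hypersensitivity opposite. The claim is therefore unsupported.

She should train a new cohort to rear and eat continuously from her fingers, use filaments reaching 40 g, and compare each side with its own baseline and with shams. Evidence for the rise is sparse, but those comparisons will show which side actually moves.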